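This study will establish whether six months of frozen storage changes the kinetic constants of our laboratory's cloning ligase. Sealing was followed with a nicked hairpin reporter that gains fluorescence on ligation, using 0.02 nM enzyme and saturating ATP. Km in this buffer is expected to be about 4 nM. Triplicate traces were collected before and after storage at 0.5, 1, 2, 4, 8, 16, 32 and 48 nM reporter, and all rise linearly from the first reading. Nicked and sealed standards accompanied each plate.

The analysis will use a conventional Michaelis–Menten fit over the entire concentration series.

Beacon assays need a restricted range when the reporter is concentrated enough for its fluorescence to trail behind ligation. This can happen at a few hundred nanomolar, although the limit is not well established across probes. Here the highest concentration is only 48 nM, and the traces rise without delay. Because Km is so low, the series reaches about twelve times Km while the readout remains prompt. No upper cutoff or confirmatory gel is needed.

For each plate, we will subtract the calibration slope of the nicked standard from that of the sealed standard. Initial fluorescence slopes will be divided by this difference to give rates in nM per second. We will fit v = Vmax[S]/(Km + [S]) separately to the fresh and stored samples, inspect the residuals and obtain kcat as Vmax/[E].

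Results will be reported as stored-to-fresh ratios with confidence intervals. A lower apparent kcat after storage may reflect a smaller fraction of active enzyme.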